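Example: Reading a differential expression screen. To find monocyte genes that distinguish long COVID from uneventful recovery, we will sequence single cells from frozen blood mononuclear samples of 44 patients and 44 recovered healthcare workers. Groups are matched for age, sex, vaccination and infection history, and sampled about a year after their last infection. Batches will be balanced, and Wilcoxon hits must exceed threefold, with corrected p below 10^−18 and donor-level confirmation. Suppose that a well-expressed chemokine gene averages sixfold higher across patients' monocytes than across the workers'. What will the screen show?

We can start with the baseline. The healthcare workers were infected too, so could lingering changes in their monocytes make the patients look abnormal? To produce this result, uneventful recovery would have to hold the chemokine at about a sixth of its usual level a year later, which is implausible. Infection history and timing are also matched, and our question is what separates long COVID from recovery. Recovered people are the right reference for that.

Now let's put the gene through the filters. Sixfold is about 2.6 on the log2 scale, against a cutoff of about 1.6. Because the gene is well expressed, dropout and pseudocounts should not shrink it enough to close that margin, and balanced batches protect the contrast from run effects.

The p-value threshold looks severe, but the Wilcoxon screen compares cells. Even a rough hundred monocytes per donor gives us 4,400 per group, and a sixfold shift in a well-expressed gene should fall far below 10^−18 after correction. Those cells are not independent, so we should ask whether a few extreme donors could carry the average. That would take, for example, four patients at more than fiftyfold with the rest unchanged. Nothing here suggests such a pattern, and the donor-level confirmation is there to detect it. At an ordinary corrected significance level, 44 donors per group is ample for a broadly shared difference of this size.

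We should expect the screen to report the chemokine as upregulated in long COVID monocytes, at roughly sixfold, passing both thresholds and holding up at donor level. We can read it as a gene that distinguishes these patients from people who recovered uneventfully.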